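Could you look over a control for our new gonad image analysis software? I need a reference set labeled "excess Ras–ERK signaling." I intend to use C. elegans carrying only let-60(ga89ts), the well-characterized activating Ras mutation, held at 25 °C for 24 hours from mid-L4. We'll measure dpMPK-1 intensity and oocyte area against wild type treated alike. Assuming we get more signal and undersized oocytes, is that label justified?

Yes, your choice of allele justifies it. The direction of its effect is established independently of your pictures: ga89ts is a gain of function in Ras, and your temperature shift brings that out.

I would object if you were assigning the label to an unfamiliar mutant on intensity alone, particularly one with a single bright region and ordinary oocytes. That describes rskn-1 loss, which turns out to suppress the Ras oocyte defect. Such mutants need testing in sensitized backgrounds before their output is classified. Here you start with a known activator and record its known consequences, so there is no direction left for extra crosses to resolve.

Shift the two strains together. Mark their gonads with different antibodies, combine them for the dpMPK-1 incubation, and acquire all images from a shared slide using the wild-type exposure. Have the software export regional intensities along with oocyte areas. Once the expected increase in signal and decrease in size are present, save the images as your excess signaling reference.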